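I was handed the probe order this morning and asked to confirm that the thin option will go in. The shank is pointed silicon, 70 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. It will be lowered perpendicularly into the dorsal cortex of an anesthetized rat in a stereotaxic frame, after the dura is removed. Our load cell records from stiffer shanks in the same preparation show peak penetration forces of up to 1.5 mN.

I will use the ordinary fixed-pinned calculation, K = 0.7, and recommend the 15 µm shank. I would need the fixed-free value, K = 2, for a curved, mobile target with a tough sheath, such as a ganglion. There the point can skate or the tissue can roll, costing about eightfold in buckling load and doubling the required thickness. Here the probe meets flat, stable cortex squarely, so I expect the tip to stay where it lands.

First, I take F = 1.5 mN. That figure came from stiff shanks, so it includes the difficult entries that a weak shank would have missed.

Second, I calculate the second moment of area about the weak axis. With width w and thickness t, I = wt³/12 = 1.97 × 10⁻²⁰ m⁴.

Third, I find the buckling load, π²EI/(KL)². Using E = 169 GPa and L = 3 mm gives about 7.4 mN. Equivalently, the minimum thickness, [12F(KL)²/(π²Ew)]^(1/3), is about 9 µm.

Fourth, I consider whether F needs updating for this section. A thinner shank with the same width and point should need no more force than the stiff ones, so I will keep 1.5 mN.

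Fifth, I look at the margin for force scatter and fabrication tolerance. It is about fivefold, and a shank delivered 1 µm too thin would still carry about 6 mN. I see no reason to shorten it or add a rib, and extra thickness would only displace more brain.

Finally, I will record force and video during the first few insertions. I expect an abrupt force drop as the pia gives way. If I see bowing without that drop, I will compare the load with the predictions for K = 0.7, 1 and 2. The order can go ahead as written.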